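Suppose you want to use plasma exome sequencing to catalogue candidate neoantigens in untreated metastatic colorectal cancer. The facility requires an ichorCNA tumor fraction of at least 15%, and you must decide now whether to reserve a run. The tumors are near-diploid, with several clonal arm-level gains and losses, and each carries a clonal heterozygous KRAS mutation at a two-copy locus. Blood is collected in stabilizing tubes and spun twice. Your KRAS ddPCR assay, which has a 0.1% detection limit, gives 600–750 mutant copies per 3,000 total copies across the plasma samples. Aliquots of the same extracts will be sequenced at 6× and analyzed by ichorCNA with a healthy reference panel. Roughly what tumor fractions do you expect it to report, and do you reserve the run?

The ddPCR gives 600 to 750 mutant copies out of 3,000, which is a mutant allele fraction of 20% to 25%. The mutation is clonal and heterozygous at a two-copy locus, so each tumor genome contributes one mutant and one normal copy. The tumor fraction is therefore twice the allele fraction, or about 40% to 50%. That is the quantity ichorCNA estimates and the facility uses.

Amplification or loss of the normal allele could upset the doubling, but the stated genotype excludes both. The signal is far above the assay's detection limit, and hundreds of mutant copies leave only a few percentage points of sampling uncertainty in tumor fraction. A blood cell clone is an unlikely source of so much mutant KRAS when the tumors are known to carry the mutation.

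Leukocyte DNA could dilute the tumor signal, but stabilizing tubes and two spins limit that, and any dilution is already reflected in the ddPCR because the same extracts will be sequenced. Shorter tumor fragments may be recovered somewhat differently by PCR and library preparation, though hardly enough to create a threefold disagreement.

Since ichorCNA relies on copy number, a genome without gains or losses could read falsely low. These tumors are near-diploid but have several clonal arm-level changes. At this tumor fraction, a single-copy change should shift coverage by 20% to 25% across an arm, which should be obvious at 6× against a healthy panel. The program can choose the wrong ploidy solution, but a mostly diploid background with clear gains and losses makes a fit below 15% improbable.

I expect ichorCNA to report roughly 40% to 50%, with some samples a few points outside that range, and I would reserve the run now without additional testing. The exact figures are a forecast, but I am very confident that the samples will clear the facility's threshold.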